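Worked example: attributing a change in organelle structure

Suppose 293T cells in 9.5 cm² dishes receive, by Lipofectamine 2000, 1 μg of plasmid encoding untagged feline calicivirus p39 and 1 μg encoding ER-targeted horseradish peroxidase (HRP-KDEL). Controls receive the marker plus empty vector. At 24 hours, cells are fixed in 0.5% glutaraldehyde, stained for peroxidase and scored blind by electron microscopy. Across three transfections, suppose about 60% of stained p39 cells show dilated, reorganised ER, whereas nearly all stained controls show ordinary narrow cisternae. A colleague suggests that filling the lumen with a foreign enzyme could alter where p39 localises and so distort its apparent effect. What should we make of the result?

The peroxidase deposit shows you which compartment is ER, and what you score is that compartment's shape. If HRP loading, transfection or fixation were enough to dilate it, your stained controls would be dilated too. Nearly all are normal, so those causes cannot account for a change in about 60% of p39 cells. Co-expressing p39 would also tend to lower HRP production, making extra marker overload unlikely.

Your colleague's idea requires something more specific: HRP would have to redirect an otherwise harmless p39 so that it remodels the ER. HRP-KDEL is a soluble enzyme in a lumen already crowded with resident proteins, while p39 is targeted by its own membrane-associating sequences. There is no evident reason for them to interact, and the controls show no structural disturbance that might redirect it. Electron microscopy without the marker could formally test this, but it is too speculative to hold up your interpretation.

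You should conclude that p39 expression causes ER dilation and reorganisation in 293T cells under these conditions. The unaffected stained cells plausibly express less p39. The experiment does not establish where p39 itself sits, or whether it acts identically during infection, but your conclusion depends on neither.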